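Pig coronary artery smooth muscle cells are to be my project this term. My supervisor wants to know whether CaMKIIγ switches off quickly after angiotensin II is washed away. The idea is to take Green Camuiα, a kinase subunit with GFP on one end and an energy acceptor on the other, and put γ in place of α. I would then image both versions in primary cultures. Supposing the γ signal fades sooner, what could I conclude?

A quick claim that γ switches off sooner could credit the isoform with a fault in my construct. CaMKII sustains activity through phosphorylation between adjacent subunits, so assembly matters. Moving this design to β gives plenty of undersized material in cleared HEK293 lysate, where the α original runs as full complexes. I can't assume that γ in artery cells does likewise, but if it does, I would be comparing differently assembled reporters.

I'll extract these muscle cells after separately expressing my sensor, GFP-only γ and GFP-only α. Gel filtration with fluorescence detection will show whether anything trails the full-size α peak. Before interpreting that, I'll look for fragments on a denaturing GFP blot of the soluble and pelleted material, and sort out any cleavage.

Mostly pelleted protein, or late peaks from both γ constructs, sends me back to extraction conditions and antibody detection of untagged γ. A late, full-length sensor beside a normal reference means trying other tag positions and retesting. Two intact, full-size γ proteins mean I can start calibration. I'll clone the reference this week.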